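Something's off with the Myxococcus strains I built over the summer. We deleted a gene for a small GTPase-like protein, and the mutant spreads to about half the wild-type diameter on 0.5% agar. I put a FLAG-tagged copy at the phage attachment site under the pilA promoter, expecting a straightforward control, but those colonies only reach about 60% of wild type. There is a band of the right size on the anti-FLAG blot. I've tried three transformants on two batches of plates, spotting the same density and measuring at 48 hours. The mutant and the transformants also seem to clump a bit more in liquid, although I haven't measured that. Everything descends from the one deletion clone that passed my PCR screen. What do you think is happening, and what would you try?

My best bet is that your deletion clone carries a second change affecting social motility. All three transformants would inherit it, so their agreement doesn't clear the background. Spreading on 0.5% agar depends on type IV pili and exopolysaccharide, and extra clumping would fit too much of either, although losing your gene could also cause that.

The next possibility is that the construct doesn't supply normal activity. A band of the right size shows only that the protein is made. Small GTPases can be sensitive to tags, and the strong pilA promoter may upset the balance with their partners. Third, the deletion may disturb a neighbour, even if it is in frame, by removing a promoter or ribosome binding site. That matters especially if there is an adjacent mglB-like gene.

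I'd send the deletion clone and its actual parent for genome sequencing now, checking the junction and the pil, eps, dif, frz and mgl genes first. Meanwhile, put your existing construct into wild type. If spreading drops, dosage or the tagged protein is interfering, though normal spreading won't prove that it works. Also put an untagged copy under the native promoter into the mutant. Full rescue there would blame the original construct and give you your control. If the gene is in an operon, use the operon's promoter and check downstream transcripts by RT-qPCR. If they are low, redesign the deletion.

Since rebuilding is slow, start two or three fresh deletions from independent integrants now. If they spread normally, the original phenotype came from the background. If they match the old mutant and still resist complementation, restore the gene at its native locus, which avoids expression differences at the attachment site.

For the next assay, include empty vector controls and measure expansion between 24 and 72 hours, so the starting spot doesn't compress the differences. Disperse clumps before reading density, since they distort your inoculum, and quantify clumping by following OD600 in undisturbed cuvettes for two hours.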